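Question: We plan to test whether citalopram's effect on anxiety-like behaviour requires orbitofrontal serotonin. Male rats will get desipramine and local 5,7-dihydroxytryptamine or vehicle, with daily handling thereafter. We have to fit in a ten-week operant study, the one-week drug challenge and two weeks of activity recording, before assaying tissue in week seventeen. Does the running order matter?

Best answer: Your schedule treats a one-off manipulation as a fixed condition. Biological systems keep changing, so what is there early may have gone when you come to use it. Microbiologists who count Anaplasma by the pockets it forms inside cells get too few if they wait until the next day, because the pockets have started discharging.

What you stand to lose is the depletion itself. If the challenge comes last, citalopram may work normally in replenished tissue, and you would wrongly rule out a role for orbitofrontal serotonin.

After local infusion, that region can hold only a fifth of its normal serotonin at three weeks, yet all of it by about three months. The more persistent loss in medial prefrontal cortex is no guide. Put the challenge first, at about week three, and expect the week-seventeen assay to resemble sham. Book surgery for a separate verification cohort with its own shams, to be collected as the challenge starts, and allow 16 × (SD/difference)² + 1 rats per group, using the early deficit, plus spares.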